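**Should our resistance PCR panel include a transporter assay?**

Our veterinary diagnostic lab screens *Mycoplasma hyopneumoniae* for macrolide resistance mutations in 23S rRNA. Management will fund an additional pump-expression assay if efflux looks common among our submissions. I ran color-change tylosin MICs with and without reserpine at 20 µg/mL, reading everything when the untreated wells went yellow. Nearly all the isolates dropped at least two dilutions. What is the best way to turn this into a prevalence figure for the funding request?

**Best answer**

Hold off on the percentage, because those plates cannot tell you which isolates to count. Your reserpine dose is used in *M. hominis*, but it impairs the growth of *M. hyopneumoniae* even with no antibiotic present. A sluggish culture leaves the indicator red for longer, and you score a lower MIC. Some of your shifts may be real, but there is no known amount you can subtract to find them.

The main fix is to retest at **5 µg/mL**. At that level growth can be normal while some macrolide MICs still fall by a factor of hundreds. Simply halving your dose is not a dependable shortcut.

First, see what your submissions tolerate, as the lower dose is not established across field isolates. Set up antibiotic-free cultures near 10⁶ CFU/mL containing 0, 5, 10 or 20 µg/mL, all with identical solvent. After about two days, keep the highest level that yellows together with the control. Turning eventually is a failure. Try less than 5 if necessary.

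Next, back that up with colony counts on drug-free agar each day for four days, using a susceptible strain and representative resistant ones. You want the same curve with and without reserpine.

Then redo the tylosin pairs. For 5 µg/mL, make a hundredfold dilution of 1 mg/mL DMSO stock in broth and let it supply half of each 200 µL well. Match the resulting 0.5% DMSO in the comparison row, and give each isolate growth controls containing just reserpine and just solvent.

Finally, count an isolate as positive when its uninhibited MIC divided by its reserpine MIC is repeatedly four or higher. Divide positives by the resistant isolates with valid controls, and split the figure by domain V genotype. Resistant positives lacking a mutation matter most, since your current PCR misses them.

Call this the proportion with a reserpine-responsive phenotype. Partial pump blockade or a coexisting target mutation can hide efflux. A positive also doesn't identify which transporter to assay, so budget for that work before promising a new test.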